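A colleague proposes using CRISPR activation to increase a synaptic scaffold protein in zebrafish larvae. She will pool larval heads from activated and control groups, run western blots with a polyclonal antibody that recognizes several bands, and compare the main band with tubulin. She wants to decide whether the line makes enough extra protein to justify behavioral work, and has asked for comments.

Most people would start with the main band, but it can miss a response. After Cnr1 activation in cultured mouse neurons, the Immunogenes antibody's weak 45 kDa band increases around two- to fivefold without a clear change in its strong 33 kDa band. That result varies by lab and is unestablished in fish, but checking her own larvae is cheap. She should find each band's linear range by twofold dilution, normalize each to tubulin, and divide by its own control mean. I recommend proceeding with a fold change reported for every band.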